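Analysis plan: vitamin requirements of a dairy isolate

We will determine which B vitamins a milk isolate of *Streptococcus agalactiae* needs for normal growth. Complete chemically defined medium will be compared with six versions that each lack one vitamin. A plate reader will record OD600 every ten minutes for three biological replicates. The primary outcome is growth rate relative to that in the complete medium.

Precultures will be grown in Todd Hewitt broth, washed twice, and transferred to defined medium only at inoculation. We will omit adaptation overnights because one to three can enrich mutants of FabT, the fatty acid synthesis repressor, leaving us measuring a different genotype. Rate fits will exclude the first two doublings.

We will Sanger sequence *fabT* from whole-population samples of each inoculum and endpoint, since this selection is unconfirmed for our isolate and recipe. Cultures with mixed or mutant traces will be reported separately. Variants below roughly 15–20% may escape detection.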